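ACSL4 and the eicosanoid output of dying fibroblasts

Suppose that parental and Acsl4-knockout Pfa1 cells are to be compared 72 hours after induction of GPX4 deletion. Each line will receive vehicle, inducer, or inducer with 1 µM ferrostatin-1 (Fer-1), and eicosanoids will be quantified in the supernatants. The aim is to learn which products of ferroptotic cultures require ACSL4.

An eicosanoid's concentration in supernatant reflects what the medium supplied, what cells added and what they removed. Live Pfa1 cells deplete many oxylipins, and ferroptotic cultures often exceed live ones without exceeding medium, possibly because consumption has ceased. A line that survives better could therefore appear to release less simply by continuing to consume.

The rescue comparison has a separate weakness. Under these conditions, Fer-1 suppresses prostaglandin release from healthy Pfa1 cells, so restoring the vehicle level does not demonstrate ferroptosis dependence. The knockout's response must be measured separately.

Incubate cell-free medium beside the cultures, and give each genotype a Fer-1-only group. Confirm that basal concentrations are high enough to reveal a decrease, and count cells to see whether fewer cells explain one. Where Fer-1 lowers the baseline, assess rescue against that genotype's Fer-1-only group. An induction-by-inhibitor interaction test on log concentrations is a reasonable, though unvalidated, first analysis.

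Before attributing a difference in release to ACSL4, require the analyte to exceed both medium and matched live-cell supernatant in at least one genotype.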